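HGrC1 ovarian cells still make tTA, a gene activator installed when they were immortalized. A doxycycline-inducible vector therefore runs in them without doxycycline, and adding the drug probably changes little. What I take from this reading is that a stock can already occupy the state that my intervention is meant to produce.

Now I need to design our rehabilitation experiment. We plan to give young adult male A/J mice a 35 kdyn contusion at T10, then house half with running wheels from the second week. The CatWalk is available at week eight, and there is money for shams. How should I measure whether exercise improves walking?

The mice are my host cells, contusion is my inducer, and bad walking is the signal that ought to be off beforehand. On the familiar coordination measures, it is already on. A/J mice have a regularity index near 50% and abnormal print position without any injury, and probably for that reason a mild contusion hardly moves them. With no visible injury gap for exercise to close, I could discard a useful therapy.

The cell example can't tell me what to measure instead. That takes knowledge of this strain, whose lasting deficit appears in paw support.

My primary candidate will be girdle support, the percentage of time on the forepaw pair or hindpaw pair alone, with four-paw support second. I'll first confirm that sham and untreated injured A/J mice separate at eight weeks, averaging three or more uninterrupted crossings each. Then I'll ask, with two-sided tests, whether exercise moves these values toward sham. Runners may walk faster, which itself alters support, so I'll adjust for speed and check any benefit against Basso scores.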